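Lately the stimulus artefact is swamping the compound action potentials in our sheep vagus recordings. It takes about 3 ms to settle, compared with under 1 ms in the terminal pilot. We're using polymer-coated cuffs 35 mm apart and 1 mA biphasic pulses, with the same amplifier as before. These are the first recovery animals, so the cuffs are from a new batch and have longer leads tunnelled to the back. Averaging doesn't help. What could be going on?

My best bet is that the longer leads are coupling the stimulus into the recording pair and saturating the amplifier, especially if they share a tunnel. Next come mismatched contact impedances or a poorer ground, then greater polarisation or current leakage from the new cuffs. Averaging can't help because the artefact is time-locked.

First, reduce the gain tenfold, open the filters and inspect single sweeps as you increase current. Clipping or an abrupt increase in recovery time indicates saturation. Keep the gain low, or blank the input during the pulse. Separate the external cables, twist each pair and check that the stimulator is isolated.

Then measure every contact's impedance. If they're mismatched, choose the closest pair or rebalance the tripole, and try a large ground electrode between the cuffs. A slow voltage tail across the stimulating contacts points to polarisation, so shorten the phases to 50 to 100 µs, recheck threshold and short the contacts after each pulse if possible.

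To separate leads from batch, test spare cuffs in saline with the leads bundled and then apart, alongside a pilot cuff. For the next sheep, use separate tunnels and check cuff closure.

For those already implanted, fall back on alternating polarity or subtracting a scaled subthreshold artefact, once clipping is gone. Fast fibres arrive at roughly 0.5 to 1 ms, so any blanking must end before then.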